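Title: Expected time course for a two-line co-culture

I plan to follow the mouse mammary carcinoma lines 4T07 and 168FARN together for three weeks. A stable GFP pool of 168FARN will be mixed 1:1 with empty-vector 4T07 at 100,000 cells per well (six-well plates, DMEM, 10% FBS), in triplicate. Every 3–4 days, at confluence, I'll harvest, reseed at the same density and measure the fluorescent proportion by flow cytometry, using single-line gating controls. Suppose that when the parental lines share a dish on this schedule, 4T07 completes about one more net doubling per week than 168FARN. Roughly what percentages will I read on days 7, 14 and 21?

I'll work in ratios, since reseeding preserves the proportions. One extra net doubling per week for 4T07 halves the ratio of 168FARN to 4T07 weekly, taking it from 1:1 to 1:2, 1:4 and 1:8. The stated advantage already applies to a shared dish on this schedule, so it includes crowding and interactions between the lines.

I do wonder whether GFP slows its host, as the empty vector doesn't control for the protein itself. To erase or double the trend, the label would have to shift growth by a whole doubling per week. Ordinary GFP expression usually costs much less, and a pool averages out integration effects. An illustrative cost of 0.1 doubling per week would only move the final reading from 11% to about 9%.

I also consider nonfluorescent cells in the pool, which would be counted as 4T07. A 95% positive pool would lower the readings by only one or two points, and the single-line controls would reveal this or any later silencing.

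I would therefore expect roughly 33% GFP-positive cells on day 7, 20% on day 14 and 11% on day 21, with 4T07 making up about 67%, 80% and 89%.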